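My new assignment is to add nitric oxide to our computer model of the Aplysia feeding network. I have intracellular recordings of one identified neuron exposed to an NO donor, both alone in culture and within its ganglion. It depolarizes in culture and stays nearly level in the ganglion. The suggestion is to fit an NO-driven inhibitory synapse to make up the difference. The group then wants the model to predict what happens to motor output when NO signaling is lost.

Recordings like these can arise when neighboring cells supply so much NO that the neuron is already responding fully. Culturing removes that supply and leaves room for the donor to act. A canceling synapse could fit the same traces, but the predictions differ. With cancellation, losing NO might barely move the cell. With saturation, it would remove a standing depolarization. Fitting the synapse now could build the wrong answer into the model.

I will first look for NO synthase in nearby cells, including those unconnected to ours. I will also confirm that both datasets used the same dose, and remeasure voltage between spikes before the donor and at 30 seconds and 3 minutes.

What I most need is a new experiment. Some ganglia should spend one to two hours in 1 mM L-NAME with 100 µM 7-nitroindazole, and others equally long in vehicle. That recipe comes from another snail, so we should extend the incubation until any restored response stops growing. Both groups then get the donor, which releases NO without the enzyme. I will calculate ΔV = V(after) − V(before) and test inhibited against vehicle values.

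If ΔV climbs toward the culture value, I will model a saturating NO effect with a high resting NO level. I would also expect the inhibitors, and separately an NO scavenger, to hyperpolarize the cell. If ΔV stays small, the synapse remains a candidate, along with a partial block, poor penetration, and properties altered by culture.

I will not use cadmium or low calcium to decide. Either can cut NO synthesis and disable the calcium-activated potassium channels through which NO may act, as well as stopping transmission.

The precedent is only one cell type, so our own test must carry the conclusion. Resting NO will be labeled as inferred, and release during real feeding may be too intermittent to saturate anything.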